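Someone cloning an even mixture of synthetic DNA designs would expect an even mixture of colonies. Instead, many designs can turn up rarely or never. The cause is unresolved, and forecasts of recovery need frequencies measured after cloning.

Draft bacterial genomes disappoint in a comparable way. Repeats longer than the sequencing reads drop out, taking many transfer RNA genes with them at any depth. In neither case does equal representation going in guarantee equal representation coming out.

**Exercise**

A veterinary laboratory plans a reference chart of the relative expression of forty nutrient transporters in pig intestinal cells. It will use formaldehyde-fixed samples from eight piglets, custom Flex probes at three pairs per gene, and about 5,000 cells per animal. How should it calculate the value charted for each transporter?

**Solution**

Three probes per gene is a balanced input, like the DNA pool, and says little about balanced recovery. Transporters whose probes perform badly would be charted too low, inflating the others' shares. Dividing every total by three preserves the error.

Human Flex probes sharing a gene can vary beyond a hundredfold, so that one carries almost the whole count. Thin evidence suggests that nearly a third yield under 20% of their gene's best. The cause is unsettled, and the pig panel's behaviour must be measured.

Pool all animals and compute each probe's mean over real cells, retaining zeros. Express it as a fraction of its gene's top mean. Consider keeping only fractions of at least 0.2, using one list for every piglet. In each cell, divide the retained counts by the number of retained probes, then normalise. Chart these unvalidated estimates alongside ordinary sums.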